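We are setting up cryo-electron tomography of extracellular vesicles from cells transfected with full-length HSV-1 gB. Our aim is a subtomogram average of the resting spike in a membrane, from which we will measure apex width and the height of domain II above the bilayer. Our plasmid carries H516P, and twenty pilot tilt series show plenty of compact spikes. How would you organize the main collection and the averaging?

A subtomogram average is built from many copies of the protein you expressed, so any bias shared by those copies survives averaging. H516P is such a bias. Resting, closed gB requires an unbroken central helix just as postfusion gB does, and the proline favors the kinked, primed form between them. In that form the apex opens and domain II slips almost two helical turns, which affects both of your measurements.

Change the plasmid before collecting more. Make your main vesicle sample with full-length wild type, leaving its tethering helix and membrane-proximal region intact. Alongside it, prepare proline-free S392C/A527C as a closed reference. Those cysteines link positions that are neighbors only before priming, at the cost of a local loop distortion. Keep your pilot data as a likely primed reference.

Separate out the postfusion rods, then classify the compact spikes with a mask around the apex. Measure the sealed wild-type class. If helices are unresolved, compare its shape with both references, and report any ambiguity.

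Wild type is around four-fifths closed after gentle detergent extraction, but vesicles may differ considerably. Count the states in a pilot before deciding how many tomograms you need.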